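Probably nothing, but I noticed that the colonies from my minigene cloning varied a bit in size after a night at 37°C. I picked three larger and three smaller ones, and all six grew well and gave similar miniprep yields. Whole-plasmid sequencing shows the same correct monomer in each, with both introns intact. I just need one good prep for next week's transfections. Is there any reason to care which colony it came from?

No, any of the six will do. Colony size would matter if it reflected a deletion, rearrangement or multimer, but you have the same correct monomer with intact introns and similar yields from both sizes. Modest variation after one night is normal.

Take the prep with the best concentration and purity, and make a glycerol stock of that clone. If you need more DNA or your cells are sensitive to endotoxin, grow it up for an endotoxin-free midiprep. Otherwise, keep the miniprep at -20°C and use it next week.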